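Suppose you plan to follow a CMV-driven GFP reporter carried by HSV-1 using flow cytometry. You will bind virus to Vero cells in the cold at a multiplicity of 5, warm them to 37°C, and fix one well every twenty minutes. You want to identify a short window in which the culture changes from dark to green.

**1. How does the percentage of green cells arise?**

Each cell crosses the detection threshold at its own time, and the cytometer counts those already across. Despite synchronized entry, crossings span more than three hours, with the middle half taking about one. Successive tubes will therefore hold mixtures of dark and green cells. Even coordinating genome release at the nucleus leaves considerable spread, possibly because later nuclear events vary.

**2. What should you change?**

Temperature matters most. After one hour of binding at 4°C, warm quickly to 39°C and stay there, which narrows onset with little change in the median. Also raise the multiplicity to 20. At 37°C, that dose mainly shortens the stretch from first to median onset. Fix mock-infected 39°C wells at matching times.

**3. Will native viral genes tighten too?**

That is unknown, since the benefit is established for a heat-responsive CMV promoter in Vero cells at multiplicity 20. A claim about native genes would need single-cell RNA staining at both temperatures. For this GFP measurement, adopt 39°C and the higher dose.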